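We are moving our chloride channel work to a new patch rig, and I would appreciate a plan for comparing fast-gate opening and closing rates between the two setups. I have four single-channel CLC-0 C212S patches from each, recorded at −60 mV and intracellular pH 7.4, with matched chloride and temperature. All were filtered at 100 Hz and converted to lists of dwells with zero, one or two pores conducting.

Divide the transition counts by the time that pores were available to make those transitions, using each complete event list. With Tᵢ as the time at level i and Nᵢⱼ as the number of steps from i to j, the opening rate is α = (N₀₁ + N₁₂)/(2T₀ + T₁), and the closing rate is β = (N₂₁ + N₁₀)/(2T₂ + T₁). The factors of two appear because either pore can make the move.

Complete lists would mislead you if the slow gate were closing often, as it does in Y512A under these conditions. Its shorter closures pass for fast ones and depress α, so that mutant requires discarding zero-current events beyond roughly 50 ms, or five fast closed-time constants. Your construct is C212S, whose slow gate stays essentially open at this voltage and pH, so that step is unnecessary.

Calculate both rates for each patch, correcting for missed events if dwells approach the dead time. Then compare the rigs with patches as your replicates, and report each difference with its confidence interval.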